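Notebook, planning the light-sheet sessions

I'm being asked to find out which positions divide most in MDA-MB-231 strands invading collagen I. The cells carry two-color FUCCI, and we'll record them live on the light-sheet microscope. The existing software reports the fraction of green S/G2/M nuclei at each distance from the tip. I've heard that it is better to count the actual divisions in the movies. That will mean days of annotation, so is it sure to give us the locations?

Yes. Provided I can follow the nuclei and collect enough events, counting divisions measures exactly what I've been asked for.

The green fraction can't do that job, because it pools S with G2. In these strands, synthesis concentrates at the rear and cells drift forward during G2, with leaders dividing most often. Opposing S and G2 gradients may therefore blend into a flat green profile, whichever microscope records it. Not every lab finds the same pattern, so I'll check it in our movies before saying that our leaders come out ahead.

I'll image every 20 minutes for up to 20 hours, in independent preparations. Whenever a cell divides, I'll note its rank just before it splits, with the leader as rank 1 and ranks 5–8 pooled. For each rank, I'll divide the number of divisions by the total cell-hours observed there, updating ranks as cells swap places.

I'll plot those rates beside the green fractions to see whether they disagree, and base my answer on the counted divisions.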